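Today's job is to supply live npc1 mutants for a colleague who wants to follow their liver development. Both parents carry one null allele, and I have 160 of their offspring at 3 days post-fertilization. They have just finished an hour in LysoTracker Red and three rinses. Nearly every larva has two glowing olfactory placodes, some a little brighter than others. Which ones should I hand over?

Picking the brightest now would give my colleague many normal siblings labeled as mutants. Fresh staining barely separates them, but mutants hold the dye much longer. I will leave the dish in dye-free egg water for about two hours, in the dark at 28.5°C, since extra rinses cannot replace that time. When stained wild-type controls have faded, I will collect the larvae whose placodes still shine, expecting roughly 40. The interval is not well characterized, so I will also genotype a sample of those I keep and those I reject.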